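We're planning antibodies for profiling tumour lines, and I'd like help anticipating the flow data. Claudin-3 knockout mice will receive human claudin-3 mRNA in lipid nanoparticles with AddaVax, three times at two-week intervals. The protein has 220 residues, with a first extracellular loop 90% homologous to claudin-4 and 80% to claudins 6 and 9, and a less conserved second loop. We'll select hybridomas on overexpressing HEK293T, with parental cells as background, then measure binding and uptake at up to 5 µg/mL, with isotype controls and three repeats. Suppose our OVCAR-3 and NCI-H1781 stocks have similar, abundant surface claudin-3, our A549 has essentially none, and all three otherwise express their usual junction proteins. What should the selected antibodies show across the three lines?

Your screen subtracts whatever parental HEK293T cells display, but that background doesn't match the tumour lines. OVCAR-3 usually carries substantial claudin-4 and claudin-6, and the lung lines have other claudins of their own. A clone recognising a shared first-loop epitope could therefore pass the screen, inflate binding on the positive lines and perhaps stain A549. An isotype control wouldn't reveal this.

How common such clones are depends on the mice, though. They lack only claudin-3 and still make claudins 4, 6 and 9, which closely resemble the human proteins. Tolerance should suppress many B cells against the shared surfaces while leaving those against features distinctive to claudin-3, including the second loop. Even a few differing residues can determine binding to these small, folded epitopes. An occasional cross-reactive clone is plausible, but the homology alone doesn't make it the expected outcome.

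The other mismatch is presentation. Overexpressed claudin is readily accessible, whereas tumour cells can bury some in junctions, and lines differ in endocytic rate. With abundant surface protein and gently dissociated cells, masking is unlikely to erase binding. It could matter more for uptake in confluent monolayers, so equal staining needn't mean equal internalisation.

I would expect most selected antibodies to give strong, dose-dependent and broadly similar shifts on OVCAR-3 and NCI-H1781, with A549 at or near the isotype control. Higher-affinity clones should approach a plateau by 5 µg/mL, roughly 33 nM IgG, while weaker ones may still be climbing. Clones that internalise should show uptake in both positive lines, possibly at different rates, and little in A549. Before using the leads for wider profiling, test them on individual claudin-4, -6 and -9 transfectants, since a negative A549 result only excludes binding to proteins that it displays in sufficient amounts.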